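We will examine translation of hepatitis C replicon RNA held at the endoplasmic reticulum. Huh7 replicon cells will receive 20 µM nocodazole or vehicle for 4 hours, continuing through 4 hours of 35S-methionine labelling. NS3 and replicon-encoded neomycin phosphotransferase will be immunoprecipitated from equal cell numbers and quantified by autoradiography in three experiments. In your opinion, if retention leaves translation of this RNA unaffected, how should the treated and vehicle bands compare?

The treated and vehicle bands should be of broadly similar intensity, for both NS3 and neomycin phosphotransferase. The treated bands may be somewhat lighter, but there should be no severalfold difference.

Each band reports protein made during the four hours of labelling, since protein already present carries no label. Its intensity depends mainly on the number of templates and how often each is translated. Nocodazole depolymerizes microtubules and so hinders transport away from the endoplasmic reticulum, but ribosomes do not need microtubules to translate RNA there. If retention has no effect on translation, equal numbers of cells should make similar amounts of each protein. In the usual bicistronic replicon, the HCV IRES drives neomycin phosphotransferase and the EMCV IRES drives the polyprotein containing NS3. Both lie on the same RNA, so their products should behave alike.

The main thing to weigh is whether eight hours of nocodazole could leave fewer templates, because disrupting microtubules also impairs HCV replication. After replication stops, replicon RNA declines with a half-life of very roughly 10–15 hours. The midpoint of labelling falls six hours into treatment, so even an immediate, complete block would lower the average template level by only about a quarter to a third. A partial block, which is more likely with nocodazole, would cost less. That is comparable to the ordinary scatter of immunoprecipitation and autoradiography. A severalfold loss would need much faster RNA decay or a much longer treatment.

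Across the three experiments, expect treated-to-vehicle ratios near or modestly below one for both proteins. That result would indicate that RNA held at the endoplasmic reticulum continues to be translated at about its usual rate.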